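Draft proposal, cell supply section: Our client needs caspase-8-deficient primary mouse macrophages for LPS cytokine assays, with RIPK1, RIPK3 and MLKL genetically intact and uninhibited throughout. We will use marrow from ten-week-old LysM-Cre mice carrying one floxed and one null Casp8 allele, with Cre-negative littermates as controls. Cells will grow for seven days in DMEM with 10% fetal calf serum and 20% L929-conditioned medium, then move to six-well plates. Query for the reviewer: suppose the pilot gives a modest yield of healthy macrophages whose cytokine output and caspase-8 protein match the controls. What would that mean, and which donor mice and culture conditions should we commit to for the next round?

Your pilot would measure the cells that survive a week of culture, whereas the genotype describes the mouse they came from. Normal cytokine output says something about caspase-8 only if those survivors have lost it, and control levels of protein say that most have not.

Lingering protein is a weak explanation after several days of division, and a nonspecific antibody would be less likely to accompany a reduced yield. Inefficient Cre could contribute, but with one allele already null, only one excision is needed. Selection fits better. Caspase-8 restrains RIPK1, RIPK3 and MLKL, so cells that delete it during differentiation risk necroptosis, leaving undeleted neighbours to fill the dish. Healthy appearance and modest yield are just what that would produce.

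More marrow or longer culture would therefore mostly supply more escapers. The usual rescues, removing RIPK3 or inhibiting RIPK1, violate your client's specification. The assumption so far has been that needing only one excision helps. But if deletion kills, does the stage at which it happens matter? Early myeloid progenitors depend on caspase-8, and a flox/null cell loses it at the first recombination. A flox/flox cell needs two, which might postpone complete loss until it is mature enough to cope. L929 supernatant adds another uncertainty, since its M-CSF content varies and its other ingredients are undefined.

None of this proves that the cells would live. That flox/flox marrow can yield deficient macrophages in generous recombinant M-CSF, with necroptosis left unblocked, had to be found by trying it, as did a workable dose. Support is limited and other laboratories have had mixed results. The separate contributions of genotype and medium are unknown.

The pilot would most likely mean that escapers filled the dish. For the next round, use Casp8 flox/flox LysM-Cre donors and Cre-negative flox/flox controls, replacing L929 medium with 100 ng/mL recombinant M-CSF. Because selection could recur in your hands, blot the day-seven cells for caspase-8. Measure LDH release with the cytokines, since deficient cultures may show more death.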